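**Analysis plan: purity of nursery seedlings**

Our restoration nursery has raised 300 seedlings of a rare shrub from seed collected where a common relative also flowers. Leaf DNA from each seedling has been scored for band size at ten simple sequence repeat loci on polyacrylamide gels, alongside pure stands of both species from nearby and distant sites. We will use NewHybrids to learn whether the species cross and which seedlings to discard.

A quick cull could waste pure seedlings and record crossing that never happened. With ten such loci, NewHybrids can mislabel roughly a tenth of pure individuals. That estimate is thinly supported, so we will simulate parentals and hybrids from our reference stands under identical analysis settings. Flagged seedlings must clearly outnumber 300 times the fraction of simulated parentals miscalled. Calls must also persist in Structure (K = 2), in subsets, and with and without references, or remain unresolved. We will hold suspects aside until genome-wide SNPs show whether they are hybrids.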